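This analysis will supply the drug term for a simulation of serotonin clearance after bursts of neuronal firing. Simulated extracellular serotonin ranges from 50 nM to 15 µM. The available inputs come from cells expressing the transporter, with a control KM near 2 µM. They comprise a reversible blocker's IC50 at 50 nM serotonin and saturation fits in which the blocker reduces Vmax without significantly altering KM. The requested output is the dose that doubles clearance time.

The only IC50 comes from mostly idle transporters, whereas bursts approach saturation. Cycling populates the inward-facing state, so a blocker favoring it could be roughly threefold stronger during bursts, with its KM decrease hidden by noise. Assuming fixed potency would then overestimate the dose.

Before simulating, we will measure parallel inhibition curves at 0.05, 2 and 15 µM serotonin, with linear uptake and matched preincubation. The drug term will use the fitted relation 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]) and the constants describe resting and saturated transporter. Evidence for the shift's size is limited, so our measurements will set it.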